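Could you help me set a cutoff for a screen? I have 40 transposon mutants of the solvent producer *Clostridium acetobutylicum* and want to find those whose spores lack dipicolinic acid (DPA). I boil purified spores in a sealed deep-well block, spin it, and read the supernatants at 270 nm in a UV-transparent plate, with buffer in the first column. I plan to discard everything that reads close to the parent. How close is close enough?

No cutoff on that plate is safe, because you could discard the very mutants you want. DPA-less spores can shed enough other UV-absorbing material to read high without boiling. That is known in *C. difficile*, but you will need to check your species.

Set up twin blocks, with about 2 × 10^7 counted spores in 1 ml per well, so that every preparation has an unboiled partner. Give one block an hour of boiling and the other an hour at 37°C. Spin, then record both absorbances and their difference.

Call hits by terbium fluorescence. Transfer 10 µl of every supernatant into 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes and read at 545 nm, exciting at 270 nm. Using a linear standard curve in matching buffer, subtract the unboiled concentration from the boiled, multiply by extract volume and divide by spore number.

Let terbium overrule absorbance provided that a DPA spike is recovered, and retest candidates in about three independent preparations.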